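Widefield calcium imaging is meant to report brain activity through a mouse's cleared skull. Yet I read that running can cause a quick brightening and slow dimming even with a protein that ignores calcium. Blood absorbs the light, and vessel constriction possibly explains the quick part.

Boiling bacterial spores and measuring ultraviolet absorbance is meant to report their dipicolinic acid. Mutants with hardly any can still score high, because something unidentified absorbs there too, and a buffer blank cannot reveal it. Both methods mistake the specimen's own optics for the quantity sought. Now for my gels.

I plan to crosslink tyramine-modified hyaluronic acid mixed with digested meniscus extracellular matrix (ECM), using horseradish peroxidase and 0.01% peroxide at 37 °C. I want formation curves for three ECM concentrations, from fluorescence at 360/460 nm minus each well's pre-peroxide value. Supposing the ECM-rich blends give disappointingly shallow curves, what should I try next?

I too have a complex biological material contributing to my channel. If its contribution shifts when the experiment begins, I will read the shift as chemistry. ECM is my equivalent of the spores' unknown absorber, but its timing is more like the blood's, so one untreated sample won't do.

Meniscus ECM loses fluorescence for about ten minutes with peroxidase and peroxide, possibly through oxidation. I can only suspect that this persists beside my polymer. If so, I would underestimate crosslinking, and the obvious fix of more peroxide would enlarge the loss. A no-peroxide control would give false reassurance.

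So I will next run the polymer alone and each ECM concentration alone with both reagents, reading before addition, just after, and every five minutes. I will reset each ECM curve to zero at its trough and note the drop. Then I will lay each baseline-subtracted blend over the sum of its components, treating additivity as something to test.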